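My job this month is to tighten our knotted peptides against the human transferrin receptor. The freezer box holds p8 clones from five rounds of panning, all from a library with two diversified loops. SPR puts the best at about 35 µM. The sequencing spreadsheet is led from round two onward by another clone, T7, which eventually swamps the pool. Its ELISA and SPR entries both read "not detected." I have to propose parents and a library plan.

"Not detected" only tells me about assay limits. T7 won repeatedly under multivalent conditions, where very weak binding counts, and choosing by Kd alone could throw away my best starting point. It becomes a provisional parent beside the 35 µM peptide.

Could growth explain it? Yes, and support for rescuing such clones is slim. I'll try blocking titrated T7 phage with the confirmed peptide, although only inhibition would be informative. I'll also select a pool of single-site NNK mutants, cysteines excepted, for two rounds with and without receptor. Identical recovery and preferences would end its candidacy. Receptor-dependent preferences in the undiversified loops would suggest contacts worth developing.

Those loops are where I'll look for affinity first. Each gets a fully random library with the original two held constant, still on p8 to retain avidity.

Afterward I'll try ten or so improved clones on p3. Any above twice ELISA background get full randomization of promising secondary loops and soft, 70:10:10:10 randomization of the original ones. If none shows up, I'll stay on p8 or change parents. Final ranking needs SPR on folded synthetic peptides.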